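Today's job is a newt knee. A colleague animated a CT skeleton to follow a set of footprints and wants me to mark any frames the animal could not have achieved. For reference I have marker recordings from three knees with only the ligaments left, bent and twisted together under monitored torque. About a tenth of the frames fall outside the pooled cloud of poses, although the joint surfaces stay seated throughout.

I cannot label those frames impossible just for leaving the cloud. It records how far three dead knees were pushed, and living joints can go farther during routine walking.

The useful question is whether the animation is any more unusual than another newt would be. For each frame's rotation matrix A, I'll take the smallest arccos((trace(AᵀB) − 1)/2) over sampled matrices B. Then I'll score each knee against the other two in the same way. If the excesses are comparable, my label will be "outside the sampled range, but not excluded". I'll reserve rejection for overlapping bones, dislocation or distances far beyond plausible variation.

All three knees might have been handled too gently, which that comparison would hide. I therefore need to read the torque logs and look for sparse sampling near the flagged frames.

There is too little evidence to borrow a standard allowance in degrees, and surviving my check won't show that newts move this way. For that, I'll ask for biplanar X-ray recordings of complete strides.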